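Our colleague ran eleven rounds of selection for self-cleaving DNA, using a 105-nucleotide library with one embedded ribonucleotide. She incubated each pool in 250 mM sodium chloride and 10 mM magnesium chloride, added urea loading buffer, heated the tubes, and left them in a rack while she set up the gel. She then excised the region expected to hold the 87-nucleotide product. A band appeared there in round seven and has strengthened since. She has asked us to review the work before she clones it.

Elute that band, desalt it, heat it at 90 °C for five minutes in salt-free urea buffer, and load it immediately beside size markers. Cleaved DNA will stay at 87 nucleotides. Anything that returns to 105 was never cut.

The check is needed because her samples cooled with the reaction salts still present. Some guanine-rich strands refold within minutes under those conditions, remain compact in a urea gel, and run ahead to the product position. Excising that position enriches them, so a strengthening band does not establish catalysis. How often this happens is unknown. She should also look for the 18-nucleotide fragment and put an all-DNA version of the pool through her original procedure. A fast band from that version cannot be RNA cleavage.

In future rounds, she should quench with a twofold excess of EDTA over magnesium, ethanol-precipitate, wash with 70% ethanol, and dissolve in 7 M urea with EDTA and no added salt. The tubes should go straight from heat block to gel. If intact strands dominate, she should restart from an early pool.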